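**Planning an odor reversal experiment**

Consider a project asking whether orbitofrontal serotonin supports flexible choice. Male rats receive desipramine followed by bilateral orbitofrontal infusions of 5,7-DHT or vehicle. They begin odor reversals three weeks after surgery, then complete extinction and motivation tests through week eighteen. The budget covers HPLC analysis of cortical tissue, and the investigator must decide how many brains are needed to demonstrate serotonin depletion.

Set aside a separate cohort, with identical infusions and its own shams, and collect it at week three, when reversals begin. Orbitofrontal serotonin should then be down by roughly 80%. By week eighteen, expect approximately sham levels, because local infusion largely spares raphe cell bodies and their axons probably regrow. No sample size can detect a deficit that has gone. Medial prefrontal lesions, by contrast, recover only partly.

Size the early cohort using n ≈ 16 × (SD/difference)² + 1 per group, which gives 80% power at a two-sided alpha of 0.05. An assumed SD of 40 percentage points and an 80-point deficit require five per group, plus spares. Compare raw serotonin, noradrenaline and dopamine concentrations with shams in both target and adjacent cortex.

This validates the procedure, though not each tested rat's lesion. Retain animals whose final serotonin is normal, and remember that null results on the later tasks may reflect recovery. The evidence on timing is thin, so add another collection if a conclusion requires depletion beyond the reversal stage.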